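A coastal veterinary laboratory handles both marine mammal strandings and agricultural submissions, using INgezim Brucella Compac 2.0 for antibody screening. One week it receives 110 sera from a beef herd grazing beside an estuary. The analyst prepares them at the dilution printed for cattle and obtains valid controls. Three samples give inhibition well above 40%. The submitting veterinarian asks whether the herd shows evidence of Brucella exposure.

These results should be interpreted according to the manufacturer's instructions. The deciding question is whether the dilution and threshold were established for the species being tested.

Trouble arises when a blocking assay is borrowed for another animal simply because it needs no species-specific conjugate. Dolphin serum at livestock dilutions, for example, can suppress the signal without any Brucella exposure, probably through nonspecific or cross-reactive blocking. Such samples call for a provisional dilution of 1:20, checked against sera of known status.

Here the samples are bovine and were prepared under the conditions validated for cattle. No transfer between species has occurred, so no new titration is needed. Substituting the dolphin setting would depart from the validated procedure and could conceal weak responses.

The analyst therefore keeps the standard calculation, in which the sample's optical density is divided by that of the negative control, subtracted from one and multiplied by 100. The three samples exceeding 40% are reported as screening positives. As with any cattle reactors, they proceed to confirmatory testing under the local brucellosis control rules before the herd is declared infected.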